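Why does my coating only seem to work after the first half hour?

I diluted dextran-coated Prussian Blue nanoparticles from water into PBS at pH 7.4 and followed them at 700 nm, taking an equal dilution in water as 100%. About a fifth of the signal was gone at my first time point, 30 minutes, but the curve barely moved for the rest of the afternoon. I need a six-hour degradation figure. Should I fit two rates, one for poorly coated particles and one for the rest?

Change your reference before fitting anything. A drop of that size is about what intact Prussian Blue shows on entering pH 7.4 buffer. The band blue-shifts and weakens within seconds, probably because water bound to surface iron loses a proton. Acid reverses this, whereas real decomposition takes hours. Your water reference lumps the two together.

Set up fresh replicates in PBS that is already at the assay temperature, with plain PBS as the blank. Read each within a minute of mixing and call that value 100%. Take a few more readings straight away, then continue for six hours at the same wavelength, making sure the pH is stable. Using blank-corrected values, calculate:

Percent degraded = 100 × [1 − A(PBS, six hours) / A(PBS, time zero)].

If the pH shift explains your fast phase, it will already be complete at the first reading, leaving a slow decline. If the signal is still falling quickly, extrapolate the PBS readings back to mixing. Don't just add 20% to the old data, because your formulation's step may differ.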